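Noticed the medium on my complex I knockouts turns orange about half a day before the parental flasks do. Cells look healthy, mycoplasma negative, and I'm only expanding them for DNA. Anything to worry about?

No, that's what you'd expect. Cells without complex I lean harder on glycolysis and release more lactate, so the medium acidifies sooner. It won't affect your DNA prep.

Just feed or split them a little earlier, or give them about half as much medium again, so they don't sit in yellow medium or run out of glucose over a weekend. High-glucose medium with 1 mM pyruvate suits them well. Harvest as usual once you have enough cells.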